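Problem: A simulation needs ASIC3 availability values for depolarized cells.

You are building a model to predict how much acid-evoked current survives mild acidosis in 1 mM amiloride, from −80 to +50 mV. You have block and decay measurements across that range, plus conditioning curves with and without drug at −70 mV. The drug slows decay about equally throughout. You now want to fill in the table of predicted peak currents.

The conditioning curves come from just one voltage, and amiloride is a cation that enters the pore. Its shift of steady-state desensitization largely disappears at positive voltage, where block weakens. Treating that shift as constant can exaggerate it about fivefold, predicting substantial current from channels that are actually desensitized. Uniform slowing of decay offers no reassurance, because that effect persists when the shift is lost.

To fix the table, collect concurrent control and drug curves at −70 and +50 mV with matched calcium and pipette solutions. From pH 8, condition for 20 seconds with or without drug, then test at pH 6 without it. Confirm that longer conditioning gives the same answer. At +50 mV, space points 0.05–0.1 pH units apart near the control midpoint, retaining some acidic points.

Fit availability to 1/[1 + 10^(n(pH50 − pH))] with n free. Use each voltage's own midpoint and slope in the model, and apply fractional block separately. Two voltages cannot establish the shape between them, so record intermediate potentials before trusting those rows.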